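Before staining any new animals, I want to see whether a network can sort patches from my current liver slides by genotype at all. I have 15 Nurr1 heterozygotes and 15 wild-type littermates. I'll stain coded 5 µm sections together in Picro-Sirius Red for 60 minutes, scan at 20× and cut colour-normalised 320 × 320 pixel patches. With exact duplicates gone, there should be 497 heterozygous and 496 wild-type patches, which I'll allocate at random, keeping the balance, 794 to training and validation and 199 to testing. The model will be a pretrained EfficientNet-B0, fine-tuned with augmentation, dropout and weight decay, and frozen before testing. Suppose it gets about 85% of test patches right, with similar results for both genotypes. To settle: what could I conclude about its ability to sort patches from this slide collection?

Could a lucky split explain 85%? With 199 test patches, the standard error is roughly 2.5 percentage points, giving a 95% interval of about 80–90%. Another split might shift the score by several points, but chance is 50%, far below that. The classes are balanced and the model is frozen before testing, so neither inflates the result.

The same mice supply training and test patches, so the network may partly recognise individual slides. That suits the present question, while a claim about new animals would need whole mice held out.

I could conclude that the network sorts unseen patches from this collection by genotype label well above chance, at roughly 85% accuracy.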